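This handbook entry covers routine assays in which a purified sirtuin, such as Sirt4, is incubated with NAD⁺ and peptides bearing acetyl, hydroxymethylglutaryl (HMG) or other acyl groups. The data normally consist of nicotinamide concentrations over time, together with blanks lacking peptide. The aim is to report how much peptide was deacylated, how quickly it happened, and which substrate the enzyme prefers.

Reporting nicotinamide as product overstates deacylation roughly 2.5-fold for Sirt4 with an HMG peptide. This substrate stimulates NAD⁺ hydrolysis that frees nicotinamide but leaves the lysine acylated. Calibrate every enzyme and substrate pair as follows.

1. **Measure nicotinamide and peptide conversion over the same interval under identical conditions.** This step matters most. A signal that requires enzyme, peptide and NAD⁺ can still come largely from hydrolysis.
2. **Subtract the no-peptide blank.** This removes background only. Hydrolysis triggered by the peptide remains in the reading.
3. **Quench initial and final aliquots in an equal volume of 0.5% trifluoroacetic acid.** The acid stops the enzyme and fixes the interval. Allow for the dilution later.
4. **Quantify both peptide forms against standards by LC-MS or reverse-phase HPLC.** Merely seeing product says nothing about the ratio. Substrate lost should match product formed.
5. **Compute the coupling fraction, f = product formed / blank-corrected nicotinamide.** This is the share of the signal that represents deacylation.
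6. **Run an acetyl peptide alongside.** Its f should be about 1, so a shortfall points first to calibration or peptide recovery. Passing this control does not validate other acyl groups.
7. **Convert subsequent readings with product = f × nicotinamide.** Subtract this product from the starting peptide to find the substrate left, since the raw signal exaggerates depletion.
8. **Confirm that f is constant across times and substrate concentrations, then multiply kcat and kcat/KM by it.** Unequal coupling distorts rankings, so also check whether any literature constants were corrected.

When calibration is impossible, use f ≈ 0.4 as a stated assumption for Sirt4 with HMG peptide, so that 120 µM nicotinamide suggests about 48 µM product. Evidence for this value is limited, and it may shift with sequence or conditions. Do not extend it untested to other sirtuins, other acyl groups or whole proteins. If later work depends on an accurate concentration, measure the deacylated peptide directly, which needs no correction.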